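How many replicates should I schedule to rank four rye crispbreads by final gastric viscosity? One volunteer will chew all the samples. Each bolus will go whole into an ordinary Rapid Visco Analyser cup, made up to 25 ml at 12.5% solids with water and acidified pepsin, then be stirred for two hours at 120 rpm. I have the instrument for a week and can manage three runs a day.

Best answer: Variation between chewers might seem a reason to raise the count, but with one volunteer it adds nothing to your scatter. Before counting runs, though, consider that each starts as a single cohesive body in watery surroundings. In a vessel with smooth sides, that body can circle with the stirrer without being mixed, probably because breaking it takes a fixed obstacle as well as a moving one.

Your crispbread bolus is such a body, and the ordinary cup offers no obstacle. Expect it to disperse late and give readings that represent the digest poorly. The size and direction of that error haven't been measured, and replication can't be relied on to remove it. You could obtain a repeatable ranking that partly reflects how each lump rides.

Spend the first day on the cup. Retain the standard paddle and attach three upright plastic baffles, 1 × 1 × 50 mm, evenly around the inside wall, leaving about 1 mm of clearance. Check that they survive warm acid, that the paddle runs freely, and that a pilot bolus really comes apart. Triplicates in random order then fill the other four days.

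Hold the geometry and speed constant, and log every second. Rank the products by the final baseline, treating the values as comparative. Save the unsmoothed traces too, since the short spikes, probably fragments caught between paddle and baffle, give a qualitative record of disintegration. With crispbread, they may go on for about 90 minutes.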